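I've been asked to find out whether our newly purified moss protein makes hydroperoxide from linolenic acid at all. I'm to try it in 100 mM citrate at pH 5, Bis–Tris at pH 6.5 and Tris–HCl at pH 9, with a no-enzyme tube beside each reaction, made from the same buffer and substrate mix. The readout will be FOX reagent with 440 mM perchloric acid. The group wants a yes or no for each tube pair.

Three buffers make me stop and think, because FOX color depends on buffer and pH even with this much acid. Cumene hydroperoxide reads about twice as high in Tris at pH 10 as at pH 8. If I had to rank these conditions or name an optimum, I would need to check a known concentration in each before trusting a shared curve.

But all I owe the group is whether product forms, and each reaction has a control in its own buffer. Whatever that buffer does to the response, it does to both tubes. A steeper or shallower slope changes how large a clear positive looks, but it doesn't change the finding that hydroperoxide appeared. Matched curves would add nothing to that answer.

So I'll run it the ordinary way. I'll incubate replicate pairs for the same time, develop them with one batch of reagent, and compare each reaction with its own control. Where the reaction is clearly higher, I'll report yes, and elsewhere I'll report that no product was detected.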